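Dear student,

Smoothing a brain scan is meant to suppress noise by averaging neighbouring points. A smoother confined within anatomical boundaries averages fewer points than an ordinary one of equal width. When the accuracy score penalises averaging, it can win just by doing less, and anatomy takes the credit.

Lung cultures offer a related trap. One cell line may pass nanoparticles more slowly, possibly because it lies under deeper liquid and the particles have farther to travel. In each case, a ranking may reflect a difference that nobody meant to compare. Now to your project.

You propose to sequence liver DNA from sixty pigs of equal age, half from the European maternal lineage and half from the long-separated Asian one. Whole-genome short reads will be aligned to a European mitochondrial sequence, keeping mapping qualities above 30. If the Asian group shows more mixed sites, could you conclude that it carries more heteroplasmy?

Your groups fit the measuring standard unequally, and when such a side difference feeds a score, it gets mistaken for the property of interest. Mismatch to the reference is your counterpart of averaging or liquid depth, though the mechanisms are unrelated. I suspect it would push the Asian counts upward, leaving you to explain biology that isn't there.

In donkeys, mapping across deep lineages can add many apparent heteroplasmies, and neither deep coverage, your quality filter nor a 15% allele threshold prevents it. Pigs need their own test. Pick a complete sequence near the root of each lineage, and align all sixty animals to each without changing settings. Higher counts on the opposite reference in both groups would indicate bias. Then exclude outliers and compare groups using only each pig's own-lineage alignment.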